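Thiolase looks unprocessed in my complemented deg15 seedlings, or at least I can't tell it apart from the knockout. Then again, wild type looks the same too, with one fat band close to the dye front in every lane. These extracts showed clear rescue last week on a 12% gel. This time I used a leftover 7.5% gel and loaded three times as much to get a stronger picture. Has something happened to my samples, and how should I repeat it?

Your samples are very probably fine, and the problem is the 7.5% gel combined with the heavier load. Precursor and mature thiolase are roughly 48 and 44 kDa, and on that gel they can run close to the dye front with little separation. Tripling the load then merges them into one fat band. Since wild type and knockout also look identical, this run says nothing against last week's rescue.

Repeat with the same extracts on a fresh 12% gel at last week's loading. Put the knockout between wild type and the complemented line so that any shift shows as a step, and include a lane of wild type and knockout mixed equally, keeping total protein the same. A doublet in that lane proves the gel can resolve the two forms. If you have spare lanes, run the set at half the load too.

Thaw the extracts on ice, heat them in sample buffer with fresh reducing agent, and spin before loading. Run at about 80 V through the stack and then 120 V until the 25 kDa prestained marker nears the bottom, even if the dye runs off. For a stronger picture, assuming this is a western, lengthen the exposure, incubate with primary antibody overnight at 4 °C, or use a more sensitive substrate. Take several exposures, because saturation can also merge a doublet.

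You should see the lower band in wild type, the upper band in the knockout, and mostly or entirely the lower band in the complemented line. If the mixed lane still gives one broad band, load less and make fresh running buffer, or try a longer gel. I'd only suspect the extracts if a well-resolved gel shows new smearing, smaller fragments or much weaker signal than last week. In that case, grind fresh seedlings in liquid nitrogen, add hot SDS sample buffer straight away, and freeze single-use aliquots.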